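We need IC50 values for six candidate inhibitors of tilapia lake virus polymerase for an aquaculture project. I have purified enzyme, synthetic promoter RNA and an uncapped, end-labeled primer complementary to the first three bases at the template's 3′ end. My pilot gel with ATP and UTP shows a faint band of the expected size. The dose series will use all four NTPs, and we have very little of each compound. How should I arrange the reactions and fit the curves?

Most people would add enzyme to brighten the band and start diluting compounds. That risks blank gels, including the vehicle lanes. This polymerase holds template base 2 at the incoming nucleotide site and pockets base 3. Your primer overreaches, and CTP, the partner of base 2, can abolish its extension. Competition is the likely but unproven cause, so check before spending compound.

First, make the same primer without its final base. Compare both versions in ATP and UTP, in those plus CTP, and in the full mix. Keep the one giving long products in the full mix, most likely the two-match version. If neither does, test the enzyme using a labeled dinucleotide complementary to bases 1 and 2. Omitting primer cannot settle this, because active enzyme may make nothing unprimed.

Then choose a time within the linear phase and run threefold compound dilutions at constant solvent and NTP concentrations. Divide background-corrected product by the vehicle value, and fit activity = 1/[1 + (concentration/IC50)^h], where h is the slope factor. Report the NTP concentrations with each IC50.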